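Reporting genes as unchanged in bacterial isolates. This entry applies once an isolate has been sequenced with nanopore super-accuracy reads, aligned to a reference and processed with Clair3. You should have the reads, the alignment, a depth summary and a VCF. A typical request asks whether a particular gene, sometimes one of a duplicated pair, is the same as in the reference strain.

1. For any duplicated gene, derive each copy's sequence from reads anchored well into unique DNA, preferably at both ends, or from a spanning de novo assembly. Long, variant-dense copies can receive each other's reads, which masks real SNPs while depth stays normal.
2. Count the anchored reads, since a good average read length does not show that they dominate here.
3. Compare allele fractions before and after anchoring, using single-copy DNA as the noise baseline. Mixtures that vanish point to mismapping. Those that remain suggest extra copies or a mixed culture.
4. Tally differences per 100 bp, including uncalled ones. Repeats above the genomic background deserve the closest inspection, and the VCF alone understates their density.
5. Repeat the calling in Medaka with the matching basecaller model. Most other callers can share Clair3's blind spot. Medaka's advantage is only thinly documented, so verify its calls against step 1.
6. Sign off identity only when copy-specific reads almost uniformly support the reference. Otherwise record the copy as unresolved. Judge loci individually, because most repeats are called correctly.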